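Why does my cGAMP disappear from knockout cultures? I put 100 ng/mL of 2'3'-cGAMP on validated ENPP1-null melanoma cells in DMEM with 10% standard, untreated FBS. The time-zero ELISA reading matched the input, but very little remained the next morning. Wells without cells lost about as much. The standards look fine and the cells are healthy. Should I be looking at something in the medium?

Most people would first blame the serum and try an ENPP1 inhibitor, and that is the right move here. Ordinary FBS carries soluble ENPP1, which hydrolyzes cGAMP whatever the genotype of your cells.

Expecting serum to destroy cGAMP can mislead you when the FBS is charcoal-stripped, since that material can lack the activity and leave most of a dose intact overnight. Yours is untreated, so the usual explanation applies. The matching loss in wells without cells supports it.

To confirm it, prepare cell-free medium with either an ENPP1 inhibitor or vehicle. Wait 30 minutes, add cGAMP at 100 ng/mL, and sample immediately and at about 20 hours. Dilute the starting and inhibited samples to the middle of your curve, which means 1:50 for a midpoint of 2 ng/mL. Run the overnight vehicle samples at lower dilutions as well. Divide each final concentration by its initial value. If the inhibitor restores recovery, serum ENPP1 accounts for the loss, and these data give you no reason to doubt the knockout.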